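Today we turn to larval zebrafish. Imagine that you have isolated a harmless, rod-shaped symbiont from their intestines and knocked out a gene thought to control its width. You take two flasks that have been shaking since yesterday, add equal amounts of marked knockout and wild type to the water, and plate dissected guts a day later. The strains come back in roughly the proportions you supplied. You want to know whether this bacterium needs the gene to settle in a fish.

Before answering, think about the cells in those flasks. They had stopped growing. Certain shape mutants are deformed while they multiply and look ordinary at rest, so you may have tested yours at its sturdiest. A disadvantage of well over tenfold can nearly vanish this way.

Won't the bacteria grow in the fish anyway? They may, but they could encounter stresses such as bile on arrival and divide only after reaching shelter. That explanation is unproven, and the evidence for masking is limited to one mutant in mice. Here is how you find out for fish.

First, photograph both strains during exponential growth and in stationary phase, and score length, width, and branching. Use the medium you prepare inocula in, since medium affects severity. Expression data won't do, because shape can change while expression holds steady.

Second, and most important, run two competitions. One set of larvae gets both strains in stationary phase, and another gets both in exponential phase. Pick harvest times from each strain's growth curve, and inspect the cells you actually deliver.

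Third, give both sets the same live dose and handling. Calibrate with colony counts, since odd shapes can make optical density misleading.

Fourth, calculate a competitive index for every larva: mutant over wild type recovered, divided by mutant over wild type plated from that larva's inoculum. Compare the logged indices directly between sets. The ratio of the geometric mean indices estimates the effect of starting phase.

Fifth, compete those same mixtures in broth to detect general growth or handling costs, and measure survival after a short bile exposure in each phase to test for fragile envelopes.

If the sets differ, report that the defect depends on inoculum phase. If both sit near one, the gene matters little in these larvae at that time. Until then, report your index as a stationary-phase result and say that exponential inocula were untested.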